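A hasty reader of a rat pup's brain recording would label the point where slow waves invert as an upper cortical layer, as in adults. It actually lies much deeper, because the currents that raise it have yet to mature.

An analyst can similarly understate traces of egg in biscuits by assuming the assay recovers them as well as it does large amounts. Recovery can fall at low levels, for reasons unknown. In both cases, one group's calibration is imposed on another.

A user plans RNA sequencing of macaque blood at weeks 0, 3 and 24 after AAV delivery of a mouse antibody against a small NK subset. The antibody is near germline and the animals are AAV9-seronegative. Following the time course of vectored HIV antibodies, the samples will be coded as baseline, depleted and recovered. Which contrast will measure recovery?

Possibly none will. The label "recovered" comes from other antibodies, just as the layer label comes from adults and the egg correction from concentrated samples. HIV antibodies often vanish early, probably in part because extensive mutation provokes anti-drug responses. This user is likely to predict recovery too soon, and could mistake continuing depletion for a lasting change in recovered animals.

Do not assume that mouse variable domains bring early rejection. They can keep cells depleted for about 40 weeks without immunosuppression, on the slender evidence of one antibody in a few SIV-infected macaques. Before fixing the analysis, pilot the simple chimera on half-life-extended rhesus IgG1-LS, with three miR-142 target sites and intramuscular AAV9 at 3 × 10^12 genome copies/kg. Measure serum antibody and target counts through week 24, and code samples by those measurements.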